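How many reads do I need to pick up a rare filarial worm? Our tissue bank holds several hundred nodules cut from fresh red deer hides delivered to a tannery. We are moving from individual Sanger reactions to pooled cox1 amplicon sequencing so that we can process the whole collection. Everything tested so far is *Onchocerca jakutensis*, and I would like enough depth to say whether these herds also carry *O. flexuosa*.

**Best answer:** Your nodules all came from a tannery, so skinning had already sorted them. *O. jakutensis* nodules travel with the hide, while those of *O. flexuosa* mostly remain in the fascia of the back muscles. No read depth recovers worms left on the carcass, and *O. flexuosa* could be common even if every pool is negative.

Visit the processor, collect nodules from matched hides and untrimmed carcasses, and sequence the two surfaces separately. For the existing bank, report *O. jakutensis* as confirmed and *O. flexuosa* as inadequately sampled.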